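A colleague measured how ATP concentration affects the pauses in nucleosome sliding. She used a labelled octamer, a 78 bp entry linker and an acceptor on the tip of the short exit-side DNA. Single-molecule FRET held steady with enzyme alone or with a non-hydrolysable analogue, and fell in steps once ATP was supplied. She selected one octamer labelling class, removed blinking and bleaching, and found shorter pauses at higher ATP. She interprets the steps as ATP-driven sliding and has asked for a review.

Her interpretation is sound. Traces of this kind become misleading when an internal dye on the entry side has to move into the wrapped core. Such a dye can hinder sliding, producing gradual rises and abrupt resets that may be failed attempts. Reports of this are mixed, so anyone using that geometry should check by comparing labelled and unlabelled nucleosomes on a sliding gel.

Her acceptor is on the exit side and travels away from the core. It never has to enter the wrap, so this source of obstruction is absent and gives no reason to delay the analysis. Enzyme binding can also change FRET, but her recordings without hydrolysis are already flat.

She should carry on as planned. She can locate the steps, measure the pause between successive steps, and plot mean pause duration against ATP concentration with its uncertainty. As usual, she should stop scoring a trace once FRET is too low to resolve further movement. The steps can be reported as ATP-driven movement of DNA out of the nucleosome.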